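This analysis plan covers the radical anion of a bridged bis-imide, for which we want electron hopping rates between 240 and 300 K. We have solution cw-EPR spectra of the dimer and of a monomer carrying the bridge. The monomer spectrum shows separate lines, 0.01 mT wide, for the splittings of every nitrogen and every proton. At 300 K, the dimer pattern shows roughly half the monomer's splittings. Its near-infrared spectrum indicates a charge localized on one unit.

We will use the usual two-site exchange simulation with the monomer's couplings and line widths. That approach goes wrong when the width conceals proton couplings, because hopping averages them while the simulation holds them fixed. ENDOR and a refitted residual width are then needed. Here every proton splitting is resolved, so the width conceals nothing significant and ENDOR is unnecessary. We will assign all the measured couplings to each site, fix the width at the monomer's value for each temperature, and fit only the hopping rate.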